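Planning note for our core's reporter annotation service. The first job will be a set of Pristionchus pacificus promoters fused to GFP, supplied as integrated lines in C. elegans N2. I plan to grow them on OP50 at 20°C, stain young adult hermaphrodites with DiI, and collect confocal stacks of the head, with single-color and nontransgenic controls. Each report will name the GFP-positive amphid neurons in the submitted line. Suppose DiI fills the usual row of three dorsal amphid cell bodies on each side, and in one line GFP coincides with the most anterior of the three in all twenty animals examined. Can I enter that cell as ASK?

The identification depends first on whose anatomy is being scored. The promoters come from Pristionchus pacificus, but the animals are C. elegans N2, so the standard C. elegans map applies. DiI ordinarily fills the amphid neurons ASK, ADL, ASI, AWB, ASH and ASJ. The first three form the dorsal row, running ASK, ADL and ASI from anterior to posterior.

A foreign promoter may be active in different cells from those it serves in its native species. That would matter for a claim about expression in Pristionchus, but the report names only the GFP-positive neurons in the submitted line. The dye supplies that identity independently of the promoter.

The most plausible route to a wrong entry is an unfilled GFP-positive neighbor lying just above or below ASK and appearing to coincide with it. This is a real weakness of widefield images and projections, but confocal stacks resolve cell bodies a few micrometers across, and coincidence in twenty separately positioned animals leaves little room for accidental overlap. Bleed-through from DiI could repeat in every animal, but it should affect the other filled cells too, and the single-color controls would expose it. The nontransgenic controls cover autofluorescence.

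Cell bodies are occasionally displaced, but sporadic variation would not put the same wrong neuron first in all twenty animals. An integration that disrupted dye filling could make ADL look like the front of the row if ASK failed to fill, yet that would leave two dorsal cells, and all three are present in their usual arrangement on both sides.

The risk of misidentification is negligible. The cell can be entered as ASK, with the workflow proceeding as planned.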